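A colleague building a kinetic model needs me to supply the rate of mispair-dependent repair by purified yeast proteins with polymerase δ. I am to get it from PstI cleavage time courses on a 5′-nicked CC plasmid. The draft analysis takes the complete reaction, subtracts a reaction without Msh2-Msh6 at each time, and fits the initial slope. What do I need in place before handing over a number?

That subtraction has to go, because it could make the rate too low. Polymerase δ can regenerate the PstI site by strand displacement with no mispair recognition, and yeast Msh2-Msh6 suppresses this route. A tube without the complex can therefore contain more displacement product than the complete reaction ever makes.

I will test mispair dependence with an Msh2-Msh6(F337A) time course. This protein is defective at binding mispairs yet keeps displacement suppressed, making it the fair comparison.

I also want a series with only polymerase withheld. CC is a better choice than +T, but PstI can still cut it weakly without repair when it is nicked nearby, and any rise in that background would enter my slope.

At each time I will calculate 100 × fragments / (fragments + full-length linear DNA) from identical digests and plot all three raw curves. My colleague will get the complete reaction's initial slope alongside both control slopes, and I will describe it as mispair-dependent only to the extent that it outruns F337A.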